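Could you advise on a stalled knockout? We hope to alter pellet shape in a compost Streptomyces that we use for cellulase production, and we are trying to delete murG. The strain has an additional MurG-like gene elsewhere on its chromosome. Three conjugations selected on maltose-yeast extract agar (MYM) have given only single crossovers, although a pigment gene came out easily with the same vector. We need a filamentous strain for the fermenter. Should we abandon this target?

First try selecting on L-phase medium (LPMA), which contains 20% sucrose. Routine agar can fail to recover a wall mutant that would grow there once established. Stay on LPMA through restreaking and backbone screening, because the gene is lost at the second crossover. Confirm complete loss by sensitive PCR, then move promptly to MYM and check for hyphae, since prolonged osmotic stress can select wall-free variants. The evidence comes only from murG in Kitasatospora viridifaciens, and your extra enzyme must be functional, so run MYM selection alongside to check.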